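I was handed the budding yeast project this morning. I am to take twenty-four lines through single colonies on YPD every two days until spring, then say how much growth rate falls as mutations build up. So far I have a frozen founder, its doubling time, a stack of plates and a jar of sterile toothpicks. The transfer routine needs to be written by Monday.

I must suspend each chosen colony in its entirety and streak from the mixture. A toothpick dab would reach only one neighborhood, and my hand would probably find the same one all winter. Favoring the hungry middle could give me sluggish, stress-hardy lines and too steep a decline. Favoring the fringe could hide some of the loss. Choosing colonies randomly would prevent neither.

So I'll ink a cross on each plate before streaking and, at 48 hours, loop up the nearest isolated colony right out to its boundary. It goes into 1 mL sterile PBS, gets vortexed, and is plated without delay. Before Monday I need to find a workable dilution and check under the microscope that the clumps break up.

I'll also schedule viable counts, since I want loss per generation and each passage contributes about log₂N generations for N cells.

I am borrowing this concern from E. coli and don't know its size in yeast. Parallel middle-picked and fringe-picked lines would help me judge. Either way, I can't claim selection is absent, because quicker mutants still expand within each colony.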